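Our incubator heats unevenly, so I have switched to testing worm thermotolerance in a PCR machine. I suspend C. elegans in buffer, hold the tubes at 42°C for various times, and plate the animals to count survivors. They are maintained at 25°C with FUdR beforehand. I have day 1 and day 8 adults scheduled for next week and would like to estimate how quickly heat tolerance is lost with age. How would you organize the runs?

I would first fill in the age series. In liquid at 42°C, tolerance can build until roughly day 6. Your two groups may straddle that peak, giving a flat or positive slope even after decline has begun. The young-beats-old expectation from 37°C plates may not transfer.

Prepare days 1, 3, 5, 6, 8 and 12 to share each run, with tube positions shuffled and hours since the final molt recorded. Use twenty worms per age and exposure time, in three or more biological replicates. Estimate the duration that kills half of each group, locate the maximum, and calculate your slope from there onward.

Keep FUdR at 25 µM from adulthood, and repeat the youngest ages without it, since it can improve heat survival and conceal an early drop. Other labs see both rises and falls after day 1, so verify the direction with a small run first.

Finally, cross-check with paraquat and acute juglone before claiming general resilience. Both can peak near day 3, and juglone can put day 1 beneath day 12.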